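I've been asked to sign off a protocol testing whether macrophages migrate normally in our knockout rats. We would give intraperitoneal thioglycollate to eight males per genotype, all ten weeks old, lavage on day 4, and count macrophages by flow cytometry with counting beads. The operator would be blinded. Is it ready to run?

What bothers me is that we want a speed and will measure a stock. Whatever sits in a compartment is the balance of arrivals and departures, so changing departures distorts the reading. I remember that cytosolic cytochrome c can rank microglial lines backwards for mitochondrial damage, probably because they export the leaked protein at different rates.

Our compartment is the peritoneum. Sluggish macrophages might arrive late and also linger, giving an ordinary total, and I would wrongly pass them as normal.

In mice, a normal late count can completely hide a migration defect, plausibly for that reason. In rats it's only my suspicion, but I won't sign yet. I'll add day-4 arms given LPS or PBS, lavaged four hours later, and compare LPS/PBS count ratios between genotypes. The mouse dose, 1.25 µg, may not transfer, so a pilot must first show that wild-type counts clearly fall. Whatever the counts say, we'll also run transwells on cells unexposed to LPS, with and without MCP-1.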